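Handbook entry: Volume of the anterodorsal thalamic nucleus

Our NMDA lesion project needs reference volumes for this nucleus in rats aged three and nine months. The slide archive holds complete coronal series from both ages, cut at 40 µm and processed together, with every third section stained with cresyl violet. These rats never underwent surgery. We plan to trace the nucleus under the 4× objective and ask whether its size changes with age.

1. Confirm the animals' history, because it decides the stain. After NMDA, glia fill the damaged area and take up cresyl violet, so low-power tracing can miss about half the lesion shown by the neuronal marker NeuN, and more after months. Unoperated rats have no such scar. Use the existing slides as planned.
2. Code the slides, so that knowing the age cannot influence your outlines.
3. Trace the nucleus at 4× throughout a series with a random starting section, which gives every level an equal chance of being sampled.
4. Multiply the summed area in mm² by 0.12 mm, the distance between stained sections. Compare the ages using one volume per rat.
5. Check that the Gundersen-Jensen coefficient of error is 7% or less, since a higher value calls for denser sampling.

Lesioned rats need a different routine. A 7 T T2 scan at one hour identifies successful infusions, though it exaggerates their extent roughly fivefold, and NeuN gives the final size. Labs report mixed results with that routine, so pilot it against histology first.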